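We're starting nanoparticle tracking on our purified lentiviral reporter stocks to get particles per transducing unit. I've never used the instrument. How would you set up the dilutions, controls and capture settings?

Try 1:100, 1:1,000 and 1:10,000 in freshly filtered PBS, aiming for 20 to 100 particles per frame, roughly 1e8 to 1e9 per mL. Then measure three independent dilutions at the best level, and check that a further twofold dilution halves the count.

Run PBS first and between samples, looking for only a few particles per frame. Include 100 nm beads and, ideally, an identically purified mock prep, since vesicles get counted too.

On a NanoSight, start with five 60-second videos at 25 °C, slow syringe flow, camera level 12 to 14 and detection threshold 5, then keep settings fixed. Agree on containment and decontamination beforehand.

Divide dilution-corrected particles/mL by TU/mL from the same thaw. Hundreds to thousands is common, and p24 provides a cross-check at roughly 1e4 particles per pg. Check sizes too, since purified VSV-G vector in PBS can form 400 to 500 nm clusters that survive dilution and count as one particle each. If they're common, report an underestimate rather than filtering them out.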